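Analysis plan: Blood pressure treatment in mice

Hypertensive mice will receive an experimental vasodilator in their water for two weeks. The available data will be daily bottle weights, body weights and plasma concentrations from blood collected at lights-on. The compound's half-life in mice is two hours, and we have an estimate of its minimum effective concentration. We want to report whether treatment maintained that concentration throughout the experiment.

These data arise from mostly nocturnal drinking and continuous elimination, so bottle totals and morning plasma can both look adequate despite daytime gaps. We will project the decline without drinking as morning concentration × 0.5^(hours ÷ 2), which leaves one eighth after six hours. We will add samples just before lights-off and judge coverage on those. If they fall short, we will change the compound or route. Increasing the dose could add harm without continuity, just as meloxicam in water can injure the mouse gut while leaving daytime levels low.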